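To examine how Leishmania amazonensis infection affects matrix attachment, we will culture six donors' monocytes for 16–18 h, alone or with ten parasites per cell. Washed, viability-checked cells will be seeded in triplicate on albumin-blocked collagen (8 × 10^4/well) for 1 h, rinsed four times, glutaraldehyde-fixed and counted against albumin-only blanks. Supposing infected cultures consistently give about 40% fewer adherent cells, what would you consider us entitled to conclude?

My first thought is that the monocytes spend the night with both parasites and whatever is released into the medium, so uninfected neighbours might change too. For that to mislead me, soluble parasite products would have to cause most of the drop regardless of uptake, and their effect would have to persist through washing and the hour on collagen. That is possible, but at ten parasites per cell overnight I expect most monocytes to contain parasites, making infection the likelier driver. Mediators released by infected cells would themselves be a consequence of infection. Their involvement would change the mechanism while leaving the comparison between cultures valid.

I also wonder whether fewer cells attach simply because they are dying or were lost during handling. That would need roughly two fifths of the seeded cells to be missing or incapacitated. Checking viability and seeding equal numbers after washing make so large a hidden difference unlikely, while the albumin blanks account for nonspecific sticking.

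I think you are entitled to conclude that overnight L. amazonensis infection of human monocyte cultures reduces their wash-resistant attachment to collagen by about 40% in a one-hour assay. I would report the percentage of infected cells alongside this, since the figure is a culture average. It does not identify an integrin mechanism or establish effects on other matrices or migration in tissue. Conditioned medium and inert-particle comparisons would be useful if you next want to separate soluble signals, phagocytosis and intracellular parasite activity.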